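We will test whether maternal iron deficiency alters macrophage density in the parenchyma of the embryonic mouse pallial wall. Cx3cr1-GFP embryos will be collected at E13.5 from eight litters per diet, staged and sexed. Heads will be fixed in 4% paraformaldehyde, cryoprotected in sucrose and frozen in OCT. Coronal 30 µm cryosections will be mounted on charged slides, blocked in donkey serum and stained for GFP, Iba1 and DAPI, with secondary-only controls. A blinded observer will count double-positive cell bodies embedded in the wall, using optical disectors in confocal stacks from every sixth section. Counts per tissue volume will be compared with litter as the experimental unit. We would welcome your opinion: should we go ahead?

Macrophages are sparse in the E13.5 pallium, so the available count deserves a rough estimate. A pallium about 1.5 mm long, sampled every 180 µm, gives around eight sections. With roughly 0.5 square millimetres of wall per section and a 15 µm disector, about 0.06 cubic millimetres is available. At an assumed one to three thousand cells per cubic millimetre, that holds roughly 60 to 180 cells. Counting noise could therefore be near 10% per embryo, falling further when littermates are averaged. Eight litters per diet should reveal a substantial change, although a subtle one could be missed.

Section collapse could leave too little depth for counting. However, a 30 µm section kept hydrated and mounted in aqueous medium should accommodate nuclei of roughly 6 to 8 µm with guard zones. Antibodies generally penetrate this thickness of embryonic tissue, and the confocal stacks would show any fading with depth.

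Cell loss during processing matters mainly for macrophages lying loose in the ventricle or on its surface. The cells counted here are fixed within the wall, so washing is unlikely to remove them. The same anatomical criterion excludes the numerous meningeal macrophages that could otherwise swamp the count. GFP and Iba1 do not separate microglia from vessel-associated macrophages, but the question concerns macrophages rather than microglia alone.

Iron deficiency could also delay development or thin the wall, changing density without changing cell number. Staging helps identify delay, and density is the stated outcome, so this limits interpretation without invalidating the measurement. Reduced marker expression is possible, but counting cell bodies tolerates moderate changes in brightness, and any loss of one Cx3cr1 copy applies to both diets.

None of these risks seems likely to create or conceal a substantial difference. The study should go ahead as planned, with reasonably high confidence that it will measure the intended density.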